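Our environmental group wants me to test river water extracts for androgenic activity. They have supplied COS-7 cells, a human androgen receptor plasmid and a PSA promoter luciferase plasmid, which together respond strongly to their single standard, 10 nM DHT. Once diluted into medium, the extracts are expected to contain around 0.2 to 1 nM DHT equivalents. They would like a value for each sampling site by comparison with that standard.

An extract produces light only when its androgens activate enough receptor to drive the particular promoter I have transfected. With PSA, that can take much more hormone than binding affinity implies. It can be bright at 10 nM DHT and nearly dark at 1 nM, so every sample might fall below the rise. Scaling from their one standard could make contaminated water look clean.

I'll therefore try a construct with two hormone response elements and a TATA box, expecting a small response near 0.1 nM and a strong one near 1 nM. That pattern hasn't held uniformly across labs, and extracts bring different ligands, so I must calibrate it myself.

Both reporters will get vehicle and 0.03, 0.1, 0.3, 1, 2, 3, 5, 10, 30 and 100 nM DHT in blank extract. I'll fit Hill curves with free slopes and read equivalents only from the measured rising region, concentrating samples if necessary.

If a sample activates the tandem construct but leaves PSA flat, while PSA's 10 nM control works, promoter sensitivity is the likely explanation. Anything flat on both gets reported as below detection.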